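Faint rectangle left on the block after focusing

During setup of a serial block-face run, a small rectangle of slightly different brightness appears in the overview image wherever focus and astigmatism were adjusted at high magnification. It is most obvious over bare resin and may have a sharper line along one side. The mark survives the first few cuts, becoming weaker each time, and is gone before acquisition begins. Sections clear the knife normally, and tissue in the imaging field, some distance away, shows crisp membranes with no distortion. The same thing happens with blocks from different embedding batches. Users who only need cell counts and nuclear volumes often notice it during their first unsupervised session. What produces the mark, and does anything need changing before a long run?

The mark is a harmless focus burn, and nothing needs changing before the run. Focusing at high magnification concentrates the dose in a small area, causing slight resin mass loss and shrinkage, often with some charging and deposited carbon. Bare resin shows it best because it is featureless and conducts poorly. The sharper edge is usually where the beam pauses at the start of each scan line. Electrons penetrate deeper than one slice, so the mark takes several cuts to disappear.

With clean cutting and crisp membranes, cell counts and nuclear volumes will be unaffected. Keep focusing briefly on tissue outside the imaging field, and take a few clearing cuts before starting. Reduce dwell time or beam current only if the imaging field itself begins to distort or cut unevenly.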